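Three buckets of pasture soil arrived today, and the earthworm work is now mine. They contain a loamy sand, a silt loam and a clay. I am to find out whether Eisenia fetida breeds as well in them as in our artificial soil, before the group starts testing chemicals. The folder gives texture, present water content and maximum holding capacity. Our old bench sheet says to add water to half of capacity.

If I follow that sheet, I could call the clay unsuitable when I have merely left it dry. Worms experience suction, and a fine soil can pull at over a thousand hPa even at 60% of capacity. I need equal suction in all four.

I'll pack three cores per soil like the test jars, measure dry bulk density, saturate them, and drain them stepwise on the suction table and pressure plate from pF 0 to at least 2.5. Here pF is log10 of suction in hPa. Fitted van Genuchten curves will show where our artificial soil sits at 55% of capacity, probably near pF 1.6, or −40 hPa.

At that pF, I'll multiply each volumetric content by water density over dry bulk density, subtract the existing gravimetric content, and multiply by dry mass. That gives my addition. Reaching 65–80% of capacity shouldn't alarm me, even for the sand.

I'll check worm-free jars by tensiometer after two days. This target isn't a proven optimum, so poor breeding would justify trying neighbouring moisture levels.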